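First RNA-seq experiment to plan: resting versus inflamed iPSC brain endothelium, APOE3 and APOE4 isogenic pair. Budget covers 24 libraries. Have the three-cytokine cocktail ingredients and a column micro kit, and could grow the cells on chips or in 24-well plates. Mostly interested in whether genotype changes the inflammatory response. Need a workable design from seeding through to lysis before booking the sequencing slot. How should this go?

Use 24-well plates and run two genotypes by two treatments by six independent differentiations. Plates give more RNA with less handling variation, and the genotype-by-treatment interaction needs all the replication you can afford. If six is impractical, four independent differentiations are better than padding with sister wells.

Differentiate both lines side by side and match passage. Seed about 50,000 to 100,000 cells per collagen IV/fibronectin-coated well, and grow to a settled monolayer, usually four to six days. Allow two wells per condition for pooling and another for ICAM-1 staining.

Pilot the dose and extraction before booking. Assuming TNF-α, IL-1β and IFN-γ, try 1, 10, 25 and 100 pg/mL each, going higher only if the response is weak. Some serum-free iPSC brain endothelium loses cells overnight at just 50 to 100 pg/mL, so you could end up sequencing injury. Tolerance may differ for your lines in plates, so check coverage and nuclear counts in both genotypes. Among doses that leave both intact, choose a submaximal one by ICAM1 and CXCL10 qPCR, since saturation could hide genotype differences. Check APOE expression too. For the experiment, give fresh medium with cocktail or vehicle for 16 hours, or six if early signalling matters most.

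Aspirate, lyse directly in the kit's buffer (typically 350 µL per pooled sample), and freeze at −80°C. Extract in balanced batches with DNase, aiming for at least 100 ng and RIN above 8.

Prepare all stranded poly(A) libraries together and request 25 to 30 million read pairs each. Analyse with differentiation batch, genotype, treatment and genotype-by-treatment terms, then confirm key hits in another clone or pair.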